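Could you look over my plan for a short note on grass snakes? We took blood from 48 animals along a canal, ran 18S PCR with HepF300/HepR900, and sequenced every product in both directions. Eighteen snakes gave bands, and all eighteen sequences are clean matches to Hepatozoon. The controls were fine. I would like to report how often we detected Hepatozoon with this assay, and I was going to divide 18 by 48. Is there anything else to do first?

Your calculation is right. The time to hold back with these primers is when a product reads as Schellackia or Lankesterella. Those parasites amplify preferentially in mixed infections and can conceal Hepatozoon behind a clean trace, so that snake would need an independent test. Every one of your products read as Hepatozoon, which leaves no animal whose result was taken over in this way.

Score the eighteen as positive and the thirty without bands as giving no detection in this assay. Report 18/48, or 37.5%, with a binomial confidence interval, and specify that you tested blood by conventional PCR with HepF300/HepR900. You do not need a second primer pair to support that statement.

Call the figure detected prevalence, because an ordinary PCR can miss snakes with very few parasites. Keep the conclusion to Hepatozoon as well, since these sequences do not prove that other blood parasites are absent from the canal population. With that wording, you can go ahead and write the note.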